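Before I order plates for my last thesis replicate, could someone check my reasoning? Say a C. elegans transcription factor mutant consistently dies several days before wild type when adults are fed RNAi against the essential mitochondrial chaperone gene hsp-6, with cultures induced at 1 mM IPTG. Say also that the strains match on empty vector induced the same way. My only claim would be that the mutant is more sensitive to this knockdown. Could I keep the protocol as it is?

Yes. The time to question 1 mM is when RNAi against an essential gene sharply shortens life in both strains and leaves their curves overlapping. That happens to gcn-2 mutants and wild type on rrt-1 RNAi, where dropping to 0.25 mM uncovers a mutant shortfall of some 10%. Had you described such an overlap, I would suggest trying both doses in case your clone did the same.

In your scenario, the mutant consistently dies first at 1 mM, so there is no negative result to second-guess. The empty-vector match deals with the other obvious objection, that it would die sooner on any food. Together, those facts support your claim, and you don't need to find the dose with the largest gap to make it.

Run both genotypes side by side on hsp-6 RNAi and empty vector, with about 100 adults per group across several plates. Report each strain's survival against its own control, and state the IPTG concentration in your methods. Order the plates and do the replicate at 1 mM.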